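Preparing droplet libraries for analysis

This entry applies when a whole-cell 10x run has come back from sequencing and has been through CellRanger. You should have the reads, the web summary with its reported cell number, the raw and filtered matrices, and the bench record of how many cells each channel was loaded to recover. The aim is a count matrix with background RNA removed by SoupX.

A rushed correction can overstate contamination severalfold and delete real expression, because empty droplets were called as cells.

1. Compare calls with loading and plot log UMIs. An excess plus a low peak warrants recounting.
2. Set `--force-cells` about 20% above expected recovery. Raise it if that peak disappears, since good cells may be missing.
3. Trim at each library's own trough, because depths vary. Keep groups with distinctive markers.
4. Recluster and run SoupX. Confirm that neighbouring caps agree, as the margin is not well established.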